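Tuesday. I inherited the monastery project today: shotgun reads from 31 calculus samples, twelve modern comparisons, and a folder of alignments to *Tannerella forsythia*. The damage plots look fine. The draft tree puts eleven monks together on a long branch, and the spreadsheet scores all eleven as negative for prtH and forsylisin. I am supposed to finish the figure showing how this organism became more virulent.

Before drawing anything, I need to know what those monks carried. Damage tells me only that the DNA is old, and the aligner had just one genome to choose from. Excess SNPs plus shared gaps would fit *Candidatus* Tannerella abscondita, the sister species that lacks those two genes. Still, I cannot name it from absences alone.

So I will assemble and bin sample by sample, discarding bins below 50% completeness or with 10% contamination or more. The rest go into dRep at 95% average nucleotide identity, alongside isolates and ancient and modern bins from across *Tannerella*. I want both universal and species-derived marker trees to back the clusters, with quality scores plotted beside the tips in case poor bins are simply grouping together.

References come after that. I will remap against all cluster representatives at once, redo the SNPs per species, and check each gap in the reads. If the confirmed *T. forsythia* already had both genes in the monks' day, my figure becomes one about which species each person carried.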